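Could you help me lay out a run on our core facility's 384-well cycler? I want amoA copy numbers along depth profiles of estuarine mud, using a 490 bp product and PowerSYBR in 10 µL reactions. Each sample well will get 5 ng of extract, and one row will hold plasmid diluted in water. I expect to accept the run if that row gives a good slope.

Your standard row holds almost no DNA, while the mud wells hold nanograms. In long-amplicon PowerSYBR assays, DNA-poor wells amplify less efficiently, which inflates counts for DNA-rich samples even when the slope looks good. Carrier DNA largely closes the gap and reduces the overestimate. Evidence across instruments is limited, but it supports assuming the same benefit on yours. Make sure your primers do not match pUC19, then add it to the whole master mix at 0.05 ng/µL final, giving 0.5 ng in every well, blanks included.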